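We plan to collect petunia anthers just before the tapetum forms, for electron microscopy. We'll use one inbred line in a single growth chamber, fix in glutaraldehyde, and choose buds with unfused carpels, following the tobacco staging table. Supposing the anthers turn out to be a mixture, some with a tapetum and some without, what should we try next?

Differences among plants would be most people's suspect, but one inbred line in one chamber makes that unlikely. Look instead at your use of one organ as a clock for another. If its appearance holds steady for days, buds that look alike can differ considerably inside.

Open carpels may persist well into tapetum formation, in which case your sample would run older than intended, and collecting more would reproduce the mixture.

This happens in short-day tobacco, where the inner tapetum precedes carpel fusion by about two days, so unfused carpels don't specify an anther stage. In petunia it is only a suspicion. To settle it, section a graded series of buds, measuring each pistil and scoring fusion, inner tapetum and outer tapetum separately. Count tips as fused only when their epidermises are no longer distinct. Plot all three scores against pistil length. If open carpels occur both with and without a tapetum, drop that criterion and collect just below the length at which your own line first shows the inner layer.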